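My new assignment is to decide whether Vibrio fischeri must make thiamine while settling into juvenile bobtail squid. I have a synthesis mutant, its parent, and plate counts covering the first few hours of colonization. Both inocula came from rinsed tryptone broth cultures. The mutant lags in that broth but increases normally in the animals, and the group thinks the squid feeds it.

Before crediting the squid, I need to account for what the bacteria brought along. Rinsing leaves their internal cofactor untouched, and enzymes use it repeatedly. The broth lag tells me little about how much they need inside an animal.

My priority is therefore an inoculum with little to spare. I'll confirm the thiamine requirement in defined medium and find a concentration that lowers final density without reducing viability. Leaving it out altogether would give me no usable culture. Parent and mutant will each get low and plentiful thiamine in that same medium, so the medium change can't fool me. All four inocula will be tested with and without a separately titrated supplement.

I'll take my baseline after entry, score establishment separately, and compute log2(final count/baseline count) over a longer period. If the low-thiamine mutant alone stalls and the supplement restores it, reserves probably explain our existing counts. If it keeps up for many generations, I can investigate host supply. The precedent involves a different organism and cofactor, so I won't assume either outcome.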